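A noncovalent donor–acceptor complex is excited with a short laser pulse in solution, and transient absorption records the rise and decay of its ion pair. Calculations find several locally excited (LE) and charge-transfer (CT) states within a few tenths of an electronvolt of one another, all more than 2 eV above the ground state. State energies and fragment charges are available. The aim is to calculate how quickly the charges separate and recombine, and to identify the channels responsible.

**1. The ground state is far from everything else. Can its couplings be calculated one pair at a time?**

That is unsafe here. Two-state fragment charge difference gives

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²],

where ΔE is the gap and Δq is the donor-minus-acceptor charge matrix. Mixing with neighboring states probably contaminates Δq₁₂, and the large gap multiplies the error. Recombination couplings can come out 30 to 100 times too large, making rates three to four orders of magnitude too fast. Fairly pure CT states are vulnerable too. Separation couplings tend to shift by no more than about threefold, up or down.

**2. What procedure should be followed?**

Use the multistate version, with the ground state included.

1. Obtain the excited states with an optimally tuned range-separated functional.
2. Assemble Δq over the ground state and every low-lying LE and CT state, including bright ones.
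3. Diagonalize Δq, and sort its eigenvectors into neutral (eigenvalues near 0) and CT (near ±2) blocks.
4. Express the adiabatic Hamiltonian in that basis and rediagonalize each block. The elements connecting blocks are the couplings.
5. Bring in higher states until the couplings settle, especially those for recombination.
6. Calculate driving forces at relaxed geometries with state-specific solvation, since linear response can leave CT energies too high.
7. Combine Marcus–Levich–Jortner rates for all channels with internal conversion in a kinetic model. This assumes weak coupling and localized states.

**3. How can you tell whether it mattered for your complex?**

Compare both treatments channel by channel, doubting any pairwise recombination value of tens to hundreds of meV until it is recomputed. Some may not change. The evidence is limited and differs between laboratories, so the sizes above are not correction factors. Also compare the modeled kinetics with the transient absorption. Agreement is only indirect support, because inverted-region rates depend steeply on driving force and reorganization energy.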